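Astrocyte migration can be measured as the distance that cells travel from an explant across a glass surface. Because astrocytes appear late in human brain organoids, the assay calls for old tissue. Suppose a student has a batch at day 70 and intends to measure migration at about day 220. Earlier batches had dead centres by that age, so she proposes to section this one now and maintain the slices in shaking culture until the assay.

The proposal protects the centre of the tissue at the risk of losing the whole assay. Cells can migrate onto glass only from an attached slice, and prolonged floating, even for days, can prevent attachment. Old tissue can still adhere when newly cut. Its necrotic middle commonly separates during sectioning or soon afterwards, leaving a viable band around a hole.

The student should therefore grow intact organoids to about day 215 and select the smaller ones. On that day she should finish coating poly-D-lysine-treated glass with Matrigel, cut sections 200–250 µm thick, incubate them for 1–3 hours only, and plate all those with sound rims. The first feed, two days later, shows whether they have anchored. Cells should emerge by roughly the fourth day, and a marker such as GFAP helps identify the astrocytes.

How long slices can safely wait is poorly documented, but she can check by plating fresh and floated sections from one batch. Recutting floated slices to expose a new face is unproven and should be attempted only with whole organoids in reserve.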